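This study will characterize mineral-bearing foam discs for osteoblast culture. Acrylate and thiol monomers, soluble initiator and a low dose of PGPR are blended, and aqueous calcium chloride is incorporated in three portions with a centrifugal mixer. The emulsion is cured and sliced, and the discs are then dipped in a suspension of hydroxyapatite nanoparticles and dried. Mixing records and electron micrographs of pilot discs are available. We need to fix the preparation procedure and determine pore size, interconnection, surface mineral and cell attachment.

We first considered whether the mixing order needs special handling. It does when hydrophobized particles and a small amount of surfactant stabilize the same emulsion. Premixing the two can prevent a stable emulsion, and adding surfactant after all the water can leave closed pores. Such systems may benefit from shaking, with monomer-diluted surfactant introduced before the last water portion. Reports on that remedy are mixed, so anyone adopting it should verify it against early and final addition at a matched dose.

In this study, the hydroxyapatite first meets the material after curing. The liquid emulsion therefore contains no particles whose wettability could change or whose shells could exclude PGPR. We will retain the conventional procedure and analyze it as follows.

1. We will blend PGPR with the monomers and initiator at the start, and incorporate the water by centrifugal mixing at fixed settings.
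2. We will record any free water or separation before cure, and report every failed batch.
3. We will slice each cured batch and assign discs at random to dipped and undipped groups.
4. We will fracture discs from both groups and image their edges and centers by electron microscopy. An analyst working from coded images will measure pore diameters and the fraction of pores showing windows, which will reveal whether dipping blocks the openings.
5. We will stain for surface mineral with alizarin red. Undipped discs will provide the background, since residual calcium chloride may also react with the stain.
6. We will measure cell attachment and viability on unextracted discs from both groups.
7. We will summarize each outcome by independently prepared batch, and report the differences between dipped and undipped discs with confidence intervals.

The preparation will be accepted if the dipped discs retain their windows, carry mineral on their inner surfaces and support viable, attached cells.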